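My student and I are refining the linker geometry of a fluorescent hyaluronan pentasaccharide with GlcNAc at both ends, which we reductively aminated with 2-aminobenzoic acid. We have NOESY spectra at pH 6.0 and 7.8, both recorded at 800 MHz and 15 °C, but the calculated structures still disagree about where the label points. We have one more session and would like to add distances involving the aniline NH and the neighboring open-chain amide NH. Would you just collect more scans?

I would raise the pH first. Although 7.8 fits the usual exchange estimates, these two protons may show up best together around 9.4, where those estimates wrongly write off the amide. The evidence covers only one related sugar, so check yours with quick 1D spectra at 15 °C between pH 6 and 10, narrowing the intervals after 8.5. Use your session at whichever point gives the limiting NH its strongest signal. Also assign protons and carbons there and at pH 6.0, and pool the old and new restraints only if the shifts essentially agree.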